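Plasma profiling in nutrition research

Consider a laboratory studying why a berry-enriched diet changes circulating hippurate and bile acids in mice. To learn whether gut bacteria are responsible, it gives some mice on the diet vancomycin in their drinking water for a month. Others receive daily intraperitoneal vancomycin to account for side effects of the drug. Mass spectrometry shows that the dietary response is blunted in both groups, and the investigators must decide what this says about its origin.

It is tempting to conclude that anything shared by both routes must originate in the host. However, poor absorption describes movement out of the intestine, and mainly renal clearance leaves room for a little drug to move in. In rats, repeated intraperitoneal vancomycin lowers secondary bile acids and hippurate, resembling oral treatment. A shared response may therefore be bacterial in both groups. Support for this is modest, the biliary route is conjectural, and mice require their own verification.

To verify it, measure fecal drug and bacterial composition under both regimens. Give each route a vehicle group on the same diet, and collect plasma repeatedly under fixed fasting conditions. Express each value as log10 of its ratio to the concurrent untreated median, model treatment and day with a random mouse effect, and cluster the drug-versus-vehicle t-values. An injected group that joins the oral group and repeatedly loses several secondary bile acids is unsuitable as a systemic baseline.

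The markers carry different weight. In rats, hippurate declines across antibiotics and routes, and its interpretation requires attention to glycine conjugation and kidney injury. Elevated taurine-conjugated primary bile acids follow gut exposure more selectively, though normal levels do not demonstrate an undisturbed gut.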